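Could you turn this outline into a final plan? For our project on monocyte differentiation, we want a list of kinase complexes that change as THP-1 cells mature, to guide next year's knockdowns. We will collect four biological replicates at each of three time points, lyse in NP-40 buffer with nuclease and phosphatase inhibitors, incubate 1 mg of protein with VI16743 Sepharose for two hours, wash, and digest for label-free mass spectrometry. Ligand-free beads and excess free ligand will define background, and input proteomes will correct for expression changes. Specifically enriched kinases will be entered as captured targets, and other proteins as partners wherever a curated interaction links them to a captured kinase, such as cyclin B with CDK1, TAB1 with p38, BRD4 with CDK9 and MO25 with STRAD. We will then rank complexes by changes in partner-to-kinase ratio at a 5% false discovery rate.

The weak point is the step from specifically enriched protein to kinase partner. Excess free ligand displaces everything that depends on VI16743, so a protein riding on a kinase and one binding the compound directly will pass both background controls. A curated interaction shows that two proteins can associate, but cannot tell you how either reached these beads.

That matters most for BRD4. The flat heterocycles that occupy kinase ATP sites can also fit bromodomain acetyl-lysine pockets, and VI16743 has a plausible scaffold for this, although I cannot be sure it binds. Your nuclease, besides reducing viscosity, will free BRD4 from chromatin and make it more available. If maturation changes how much is soluble or has unoccupied bromodomains, the BRD4-to-CDK9 ratio could shift reproducibly without any change in the complex. Input correction would not fully remove that effect, and it could pass your false discovery threshold. Cyclin B, TAB1 and MO25 have no comparable pocket, so indirect capture is much more credible for them.

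The other components worry me less. NP-40 and washing will lose weak partners, which mainly limits coverage. Phosphatase inhibitors may favor phosphorylation-dependent contacts, but are applied equally across stages. The nuclease helpfully removes nucleic acid bridges, and the inputs should expose the fall in cyclin B as cells stop dividing.

Keep the design, and add a pulldown containing about 1 µM JQ1 to each time point, using aliquots of the same lysates. BRD4 contacts CDK9 complexes largely through its C-terminal region, so loss of BRD4 while CDK9 and cyclin T stay bound would point to direct capture and remove that pair from the ranking. Retention would support keeping it. Also mark any other partner with its own nucleotide or drug-binding pocket as a possible direct target, and require a ligand-free co-immunoprecipitation before it earns a knockdown.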